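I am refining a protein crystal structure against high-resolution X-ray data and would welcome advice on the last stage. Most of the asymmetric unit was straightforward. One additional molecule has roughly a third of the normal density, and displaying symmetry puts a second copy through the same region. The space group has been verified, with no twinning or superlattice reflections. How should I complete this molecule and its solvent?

Your present map adds the two copies together at every contour level, so it is easy to build into the wrong one. Work temporarily in an ordered cell that has the same average.

1. Triple an axis along which the site can hold one orientation, its mate and nothing, with the same space group and no clashes.
2. Include three translated sets of ordered chains and one weak molecule, all at occupancy 1.
3. Reindex accordingly, using (3h, k, l) for a.
4. Complete the free-R flags over all possible reflections, retaining existing ones. Separation depends on this, because it makes REFMAC5 fill unmeasured map terms from the model.
5. Rebuild and add solvent. Every round, overwrite the translated chains from one corrected set and refine with NCS restraints.
6. Collapse to the true cell without duplicates, set the weak molecule and its solvent to 0.33, refine once against the original data and deposit.

You gain no observations, and the map is heavily model-biased. Support for the method is slim, so check geometry continually and judge the outcome by true-cell R-free and difference density.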